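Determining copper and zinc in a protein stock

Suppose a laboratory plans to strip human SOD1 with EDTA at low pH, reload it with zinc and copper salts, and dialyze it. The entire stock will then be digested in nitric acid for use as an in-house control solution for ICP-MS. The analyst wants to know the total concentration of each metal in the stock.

The checks a sample needs depend on the claim to be made about it. Human SOD1 prepared in this way loses most of its free cysteine labeling. When its aggregation is compared with that of untreated enzyme, thiols must be measured, and any extra resistance must be tested by removing the metals again.

This stock, however, is destined only for digestion. A complete digest contains the same copper and zinc atoms whatever the earlier state of the cysteines, so routine elemental analysis answers the question.

Digest measured volumes in trace-metal grade nitric acid, and carry reagent blanks through the same steps. Dilute to a known volume, add an internal standard, and calibrate with standards of matching acid strength. Check recovery with a spiked portion. For each element, calculate:

Stock concentration = (digest concentration − blank concentration) × final digest volume ÷ stock volume taken.

Include any further dilution in the calculation. Report the two totals with their uncertainties, and put the control solution into use on the strength of the metal analysis alone.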